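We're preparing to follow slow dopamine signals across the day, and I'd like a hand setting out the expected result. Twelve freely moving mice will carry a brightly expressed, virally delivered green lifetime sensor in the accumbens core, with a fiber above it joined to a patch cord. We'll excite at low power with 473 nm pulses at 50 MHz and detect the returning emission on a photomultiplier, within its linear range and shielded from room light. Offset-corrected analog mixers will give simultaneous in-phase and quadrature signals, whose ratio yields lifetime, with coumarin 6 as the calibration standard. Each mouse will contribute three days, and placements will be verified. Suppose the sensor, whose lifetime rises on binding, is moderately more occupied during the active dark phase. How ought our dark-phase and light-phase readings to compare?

What the mixers report is the emission's phase delay, so I first ask whether movement or blood flow could alter it. Both change the amount of light collected, but that scales the simultaneous in-phase and quadrature signals equally. With offsets corrected and the detector linear, it cancels in the ratio. Blood could also change the sensor's share relative to fiber autofluorescence, but with bright expression, modifying a small background fraction by a few percent should shift lifetime by only a few picoseconds, as a rough estimate.

Next I consider temperature. Active mice run roughly a degree warmer, which tends to shorten fluorescence lifetime, perhaps by around ten picoseconds. That would oppose your signal, but could hide it only if the binding response were similarly tiny. A moderate occupancy change in a useful lifetime sensor should exceed it. If dopamine were unchanged, I would expect nearly flat lifetime, perhaps dipping slightly at night, even while intensity fluctuated.

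I therefore expect a modestly longer lifetime in the dark phase than in the light phase, recurring across the three days. It will appear as a greater phase delay and a higher calibrated quadrature-to-in-phase ratio, although the increase need not be proportional to occupancy.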